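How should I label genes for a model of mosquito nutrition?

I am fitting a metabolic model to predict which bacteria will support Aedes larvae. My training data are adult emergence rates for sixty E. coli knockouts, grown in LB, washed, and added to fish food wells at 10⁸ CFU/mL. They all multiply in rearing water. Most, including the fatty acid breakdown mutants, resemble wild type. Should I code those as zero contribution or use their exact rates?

Your starting density of 10⁸ CFU/mL is what stands out. At that dose, a knockout that would otherwise cost a third to a half of the adults can look normal. The likely reason is that larvae digest the LB-grown inoculum and get nutrients the mutant would not provide on fish food. Either coding could teach your model false negatives.

Mark those genes as unresolved and collect new labels:

1. Confirm that wild type reliably supports development from about 10³ CFU/mL, raising the dose only as needed.
2. Rescreen all sixty there with equal rations, since repeating only the hits misses concealed effects. Include 10⁸ as a rescue comparison.
3. Measure CFU in the water over time and in washed larvae, including fourth instars.
4. Estimate effects on adulthood with a binomial mixed model, using random effects for experiment and any shared flask.

Train on the low-dose effects where bacterial counts are normal, and complement the hits. Defects with low counts need intermediate doses before labeling. Evidence for masking covers just one pathway, so compare your two doses to see how far it extends.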